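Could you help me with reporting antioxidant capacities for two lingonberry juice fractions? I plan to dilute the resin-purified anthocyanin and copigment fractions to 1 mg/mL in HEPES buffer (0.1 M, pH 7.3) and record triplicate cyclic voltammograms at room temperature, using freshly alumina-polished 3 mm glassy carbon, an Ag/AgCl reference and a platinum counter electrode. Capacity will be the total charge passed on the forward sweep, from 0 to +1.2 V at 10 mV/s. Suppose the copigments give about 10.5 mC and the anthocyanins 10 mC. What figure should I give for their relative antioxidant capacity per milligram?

Let's check how much charge our samples could supply. At 1 mg/mL we have roughly 2 to 3 mM phenolics. Diffusion to a 3 mm disc over a 120-second sweep, at two to four electrons per molecule, gives roughly 1 to 2 mC at most. We're seeing 10, so most of it probably comes from something else.

Could that be the buffer? Phosphate would contribute little, but we're using HEPES, whose tertiary amines oxidise on glassy carbon from roughly +0.8 V. At 0.1 M, it outnumbers our phenolics about fortyfold and could readily supply the excess. Polishing and triplicates would simply reproduce that background.

The apparent ratio of 1.05 is therefore squeezed towards one. If the background were 9 mC, for illustration, the ratio would be 1.5, and at 9.5 mC it would be 2. Subtracting a blank won't reliably rescue it, because phenolic films on the electrode can alter the HEPES current.

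We shouldn't report a relative capacity from these totals, or call the fractions equivalent. We'd run HEPES alone to confirm, then repeat in phosphate at pH 7.3 and compare blank-subtracted charges. Meanwhile, integrating the existing traces below the HEPES onset, perhaps to +0.6 V, would compare the more easily oxidised phenolics.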